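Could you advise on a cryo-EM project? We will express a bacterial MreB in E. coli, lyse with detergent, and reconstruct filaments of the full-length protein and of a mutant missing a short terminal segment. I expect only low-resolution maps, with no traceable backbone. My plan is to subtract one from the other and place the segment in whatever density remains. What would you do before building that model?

A quick subtraction could have you modelling residues into bound material, since a deletion also removes whatever the segment holds. In one E. coli-expressed yeast septin complex, dots seen on mica in high salt vanish with certain deletions yet are probably lipid. That makes MreB worth checking.

Extract equal amounts of both proteins with chloroform and methanol. Run thin-layer chromatography alongside a buffer blank, phospholipid and detergent standards, and an extracted sample spiked with no more lipid than the density could hold. If both preparations are negative and the spike shows, model the segment. Otherwise, label the density "segment-dependent" and leave it unbuilt.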